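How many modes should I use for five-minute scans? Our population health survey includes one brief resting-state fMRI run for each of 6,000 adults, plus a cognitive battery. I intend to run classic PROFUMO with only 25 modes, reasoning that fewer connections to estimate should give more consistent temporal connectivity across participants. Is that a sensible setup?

Keeping the count low can backfire. With stochastic PROFUMO and roughly 1,000 or more adults, 100–150 modes can give far more consistent connectivity than 25, and that includes short scans. Perhaps coarse modes create spurious edges by blending separate signals, or perhaps larger fits pull people more strongly toward the group prior. Because the second possibility is open, consistency is a poor target.

Move to the stochastic version, since the classic one can discard all but about 40 modes, and run both 25 and 100–150. Switching may not be enough, so count the non-empty, non-artefactual modes in the group and in individuals. As rough cutoffs, subject-to-group map similarity under 0.1 suggests noise, and over 0.99 suggests reversion to the prior. If few extras remain, review your smoothing and any subject-level SVD reduction, or stay with 25.

Otherwise, a reasonable though unproven way to decide is to reserve one cognitive score that your main analysis will not use. Predict it from each fit's connectivity under cross-validation, and take the fit that predicts better.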